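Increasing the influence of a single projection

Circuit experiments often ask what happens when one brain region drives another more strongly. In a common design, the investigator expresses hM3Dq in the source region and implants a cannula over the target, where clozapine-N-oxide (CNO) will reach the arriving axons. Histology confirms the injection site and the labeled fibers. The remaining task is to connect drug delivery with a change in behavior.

That connection depends on the sign of the synaptic effect. Gq-coupled receptors can facilitate or inhibit release, so excitation at the soma does not guarantee greater output from terminals. For rat ventromedial prefrontal inputs to basolateral amygdala in slices, the working expectation is a loss of about one-third of the evoked current. The mechanism is unknown, the evidence is sparse, and results differ between laboratories. Establish the sign for each pathway as follows.

First, co-express channelrhodopsin with hM3Dq, prepare a channelrhodopsin-only group, and wait about six weeks. Make target slices that lack the source cell bodies. With picrotoxin present, clamp neurons at −70 mV and evoke submaximal excitatory postsynaptic currents (EPSCs) near 100 pA. Present two light pulses separated by 50 ms at 30-second intervals. Counting c-Fos-positive cells will not serve, as it gives no measure of release.

Next, obtain five minutes of stable responses and introduce 10 μM CNO. Using the mean of the last five minutes, calculate 100 × (CNO − baseline)/baseline. Negative values indicate suppression, and the statistical test must be two-sided.

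Then calculate the paired-pulse ratio, which is the second amplitude over the first. Reduced release is likely when the first EPSC declines and the ratio climbs. Confirm that the drug affects neither quantity in controls. Compare the groups' ratios before drug as well, to look for an effect of expression itself.

Only increased transmission justifies proceeding with terminal hM3Dq as an activator. Failing that, the options include optical stimulation of terminals and somatic activation of retrogradely targeted neurons. Both require validation and can recruit collateral branches.

Finally, cross receptor expression with drug treatment in the behavioral design and record locomotion, which terminal manipulations can change. Bear in mind that a slice result does not establish the effect in vivo.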